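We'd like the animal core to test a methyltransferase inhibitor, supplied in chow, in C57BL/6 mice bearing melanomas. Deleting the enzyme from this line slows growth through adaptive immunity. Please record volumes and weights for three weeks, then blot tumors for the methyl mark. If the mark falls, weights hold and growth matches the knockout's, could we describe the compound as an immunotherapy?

We can run this, but feeding a compound exposes every tissue, whereas your deletion affects only the graft. Wider exposure opens other routes to a small tumor, some of which harm immune cells without changing weight. Your inhibitor might restrain both melanoma and marrow, and you would credit an immune response that it had diminished.

In lung tumors, acriflavine can equal Ago2 deletion on growth while halving leukocytes instead of tripling them, and without sharing its need for T and B cells. Why is uncertain, and not every lab sees this, so your compound needs its own test.

We suggest booking drug, vehicle, knockout and wild-type groups in both normal and Rag2-deficient mice, with extra animals for CD45+ counts per milligram on day five. A true mimic should lose its benefit in deficient hosts and shift counts in the knockout's direction. If either test fails, rest the immune claim on the genetics alone.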